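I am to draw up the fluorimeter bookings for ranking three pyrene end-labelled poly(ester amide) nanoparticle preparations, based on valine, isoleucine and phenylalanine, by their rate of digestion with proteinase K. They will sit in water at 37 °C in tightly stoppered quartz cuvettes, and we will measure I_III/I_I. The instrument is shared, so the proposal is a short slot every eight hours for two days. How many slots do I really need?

Evaporation would be most people's worry over two days, but the stoppers deal with it.

Before counting slots, I need to know whether I can join widely spaced points with a line. I can if a signal travels steadily towards its final value. If it overshoots, the whole excursion can fit between two visits, leaving what looks like a small, sluggish change.

This ratio can overshoot, possibly through aggregation of fragments. The valine particles should peak at around one hour, so my first return would miss their maximum entirely. The other two, at roughly 6 and 9.5 hours, would straddle that visit and might look identical. I could label the fastest polymer the least responsive, and a second day of readings wouldn't rescue it.

The schedule has to capture a rise from a water-like 0.61 to about 0.67–0.69, followed by a possible sag towards 0.65. Time to the peak is the number to rank by, although particles still remain at that point.

I'll ask for one continuous block of about fourteen hours, with the option to extend it. I'll measure the intact particles first, add enzyme to 167 µg/mL, and read I(387)/I(376) every five minutes for two hours, then every half hour until it levels off. Everything, including enzyme-free controls, gets read at 37 °C and plotted as the change from its own baseline.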